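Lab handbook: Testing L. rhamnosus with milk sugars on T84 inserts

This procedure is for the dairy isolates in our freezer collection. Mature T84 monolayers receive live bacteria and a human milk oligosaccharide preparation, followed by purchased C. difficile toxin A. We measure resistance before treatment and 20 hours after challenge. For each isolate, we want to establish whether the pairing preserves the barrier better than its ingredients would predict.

1. Rinse away the growth broth, because MRS protects against toxin A.
2. Dilute each isolate to 10⁵ cfu/mL and bracket this tenfold from 10³ to 10⁸. The customary 10⁷ or more can conceal synergy completely. Bracketing matters because evidence for the optimum comes from one strain.
3. Plate every density with and without oligosaccharides, since bacteria alone can favor a much higher dose. Try 5 mg/mL, checking that the sugars alone protect by under 10%.
4. Allow two hours of direct cell contact, which protection requires. Then add toxin calibrated to leave about 20% of starting TEER.
5. Express final TEER as a fraction of baseline, R. Protection (%) = 100 × (R_test − R_toxin)/(R_reference − R_toxin), using challenged wells containing 20% MRS as the reference.
6. Select the density with the largest surplus over the summed single treatments, and confirm it independently. Use challenged wells only, because overdosing can be invisible without toxin.
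7. Log pH, counts and cell viability. A pH near 5 is compatible with protection, and extra buffer might weaken the effect.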